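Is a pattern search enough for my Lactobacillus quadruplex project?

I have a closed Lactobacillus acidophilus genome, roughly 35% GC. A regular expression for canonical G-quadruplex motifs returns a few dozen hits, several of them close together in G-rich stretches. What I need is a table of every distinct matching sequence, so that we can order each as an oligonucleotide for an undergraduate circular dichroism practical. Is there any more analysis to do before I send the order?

Your search is the right tool, and only some bookkeeping remains.

G-rich stretches cause trouble when someone claims that a genome has more motifs than chance would give. Such stretches readily produce matches, and a genome-wide shuffle flattens them, making the real count look excessive. That claim needs a comparison with sequence randomized inside 1-kb windows. You are compiling an order sheet, however, and no expected count enters into it. A match belongs in your table however probable its surroundings made it.

Confirm that the search covered both strands, and use one consistent rule for overlapping hits. Record the coordinates and strand of each. Write every sequence 5′ to 3′ as the G-rich strand, taking the reverse complement of the reference for minus-strand hits. Merge identical sequences so that you pay for each only once, and place the order.

In the handout, call them predicted motifs. The spectra will describe how the oligonucleotides behave in your buffer, which does not establish folding inside the bacterium.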